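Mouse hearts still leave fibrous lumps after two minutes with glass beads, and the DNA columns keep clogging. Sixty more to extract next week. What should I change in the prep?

Switch to steel beads and use less tissue. Glass is too light to break up heart muscle well, and undigested fibers or overloading will clog the columns.

Take 10 to 20 mg of ventricle, blot off the blood and mince it finely. Beat it in your kit's tissue lysis buffer with one 5 mm steel bead in a compatible 2 mL tube, for two 30 second bursts at about 25 Hz. Then digest with 20 µL of proteinase K (20 mg/mL) per 180 µL of buffer at 56°C with shaking, for three hours or overnight. The digestion matters most, so if pieces remain, add another 20 µL and give it longer.

Before adding binding buffer and ethanol, spin at full speed for three minutes and move only the supernatant to a fresh tube. If the lysate is clear but syrupy, there is too much material, so double the buffer volumes and split it between two columns.

If you have no steel beads or need longer DNA, skip the beating, since mincing and overnight digestion usually work well alone. If you need to sample the whole heart, crush it under liquid nitrogen and weigh out some powder.

Try both the steel and digestion-only versions on spare tissue this week, then run the sixty in batches of twenty, digesting each the night before.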